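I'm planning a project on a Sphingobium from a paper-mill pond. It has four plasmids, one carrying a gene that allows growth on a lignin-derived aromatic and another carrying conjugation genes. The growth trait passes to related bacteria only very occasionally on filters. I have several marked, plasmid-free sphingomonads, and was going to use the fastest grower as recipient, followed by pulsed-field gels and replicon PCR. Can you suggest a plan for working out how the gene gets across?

Take the other strains out of the freezer too, as that is the change that matters most. Your fastest grower could give a tidy answer that holds only for itself. With one Salmonella IncA/C–IncX1 donor on plates, the dominant product can be an apparent fusion, a helper that has acquired the gene, or the gene's replicon alone, depending on the recipient. The reason is unknown. Results aren't uniform between labs, and the effect isn't established for sphingomonad plasmids, so build in the check.

First, raise four donor cultures from separate colonies and use each for a filter with every recipient. Don't drop a strain because it is closely related to another, since members of one species may differ.

Second, pick colonies from across the filters. Run your gels and PCR for the gene and all four replicons, keeping the culture and recipient attached to each result.

Third, transform examples of each product into a plasmid-free laboratory host that supports them. Compare their digests with those of each original plasmid.

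Fourth, mate those transformants with one shared recipient and with the strain each product came from, because a product sometimes enters only one well. In the Salmonella system, joining the helper often raises transfer around a millionfold, but measure your own increase.

Fifth, use that same host to test the original catabolic plasmid alone, with the suspected helper, and with a transfer-defective helper. Do this even if it turns up unaccompanied in transconjugants. Movement only with the intact helper shows dependence. If joined products greatly outdo the unjoined pair, that points to a rare rearrangement followed by efficient conjugation, rather than an effect of the new host.

Let the typing settle what comes next. Should products cluster by culture, set up more independent matings. Should all recipients agree, name them and claim no more. Should products cluster by recipient, retain the panel and describe each strain separately, without treating the proportions as rates in the pond.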